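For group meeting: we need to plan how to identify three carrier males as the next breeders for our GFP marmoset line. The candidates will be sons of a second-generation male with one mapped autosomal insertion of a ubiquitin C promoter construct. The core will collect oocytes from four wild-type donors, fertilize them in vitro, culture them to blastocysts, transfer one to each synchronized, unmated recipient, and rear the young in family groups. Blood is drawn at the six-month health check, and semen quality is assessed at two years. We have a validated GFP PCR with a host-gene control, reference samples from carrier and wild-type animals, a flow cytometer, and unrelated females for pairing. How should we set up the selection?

With one autosomal insertion, we expect the father to transmit GFP to half his offspring of either sex. He inherited it himself, so founder mosaicism is no concern, and there are no separate insertions to segregate among his sons.

Can we trust blood to tell us what a son will transmit? Marmoset littermates usually exchange blood-forming cells through fused placentas, so a noncarrier can test positive with his twin's cells. Here, though, each recipient gets one embryo and is unmated, leaving no genetically different twin to supply them. A split embryo would have the same genotype, and sharing a family cage cannot create blood chimerism. We can therefore be quite confident in blood without adding skin biopsies or sperm genotyping.

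Promoter silencing could make a carrier look negative by flow cytometry, but it would not affect PCR, and carriage is what we need to establish. The host-gene control exposes failed reactions, while the reference animals show whether each run distinguishes the genotypes. Fertility is a separate question that the semen assessment already covers as far as is practical before pairing.

Our tightest constraint is probably births. Only about a quarter will be carrier males, so twelve young would yield three on average, with a real chance of fewer. That affects how long production takes without making any positive result less reliable, and genotyping at six months tells us where we stand well before breeding age.

We'll use the validated PCR on the routine six-month blood, with its host-gene control and both references, and retain the positive males. At two years, we'll choose three healthy carriers with good semen quality and pair them with the unrelated females.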